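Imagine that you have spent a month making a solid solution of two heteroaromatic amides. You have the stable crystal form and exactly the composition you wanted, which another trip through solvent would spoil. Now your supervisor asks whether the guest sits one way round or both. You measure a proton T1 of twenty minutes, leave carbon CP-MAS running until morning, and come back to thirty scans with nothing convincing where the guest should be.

Another night will hardly help. Instead, add 1.6 mole percent anhydrous copper(II) chloride to a portion and ball-mill it dry, at thirty hertz for thirty minutes. You might doubt that a dry salt could relax protons inside crystals, but spin diffusion probably connects them. T1 can fall to around a second with the polymorph preserved, giving you roughly thirty times the sensitivity. Measure T1 again and recycle at 1.3 times that value. The evidence is limited, so compare diffraction before and after, and confirm any populations another way.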